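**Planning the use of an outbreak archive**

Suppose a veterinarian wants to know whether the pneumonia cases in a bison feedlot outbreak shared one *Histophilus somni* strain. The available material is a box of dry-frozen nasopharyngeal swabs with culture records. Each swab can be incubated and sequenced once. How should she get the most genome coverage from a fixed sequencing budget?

Time the harvest by *H. somni* itself. The reason follows from how reads are sampled.

If a library yields B bases, a fraction f comes from the target, and its genome has length G, then mean coverage is C = Bf/G. With B and G fixed, C(later)/C(earlier) = f(later)/f(earlier). Total bacterial abundance appears nowhere in that ratio, so a flat 16S curve cannot show that coverage has peaked.

In at least some positive, dry-frozen calf swabs in aerated glucose broth, *H. somni* DNA rises past the 10 h total plateau to a maximum near 14 h. The typical coverage ratio is three or more. For bison, that supplies a starting guess.

To test it, stir three expendable positives and one negative separately at 35°C in 14 mL aerated brain heart infusion with 1% glucose. Pellet 1 mL at 0, 8, 10, 12, 14 and 16 h, then plot each swab's *H. somni* qPCR copies per mL. Without a rise, supplemented broth in 5% CO₂ is worth trying. With one, commit the archive to the peak hour.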